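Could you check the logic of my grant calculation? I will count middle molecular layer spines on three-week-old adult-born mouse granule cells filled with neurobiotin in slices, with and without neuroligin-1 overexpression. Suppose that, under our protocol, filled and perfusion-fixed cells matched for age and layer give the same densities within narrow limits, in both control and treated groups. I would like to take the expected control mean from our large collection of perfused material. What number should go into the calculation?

Enter your perfused control mean unchanged. Scaling is needed when slice filling yields lower counts than perfusion, and with some protocols these young granule cells show only a little over half the density. Under your supposition, however, matched cells agree closely in both groups, which is exactly the check that decides whether a baseline can be carried over. Scaling down would understate the expected difference and could commit you to unnecessary animals. Keep your protocol as it is and run the usual sample size calculation from the perfused baseline.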